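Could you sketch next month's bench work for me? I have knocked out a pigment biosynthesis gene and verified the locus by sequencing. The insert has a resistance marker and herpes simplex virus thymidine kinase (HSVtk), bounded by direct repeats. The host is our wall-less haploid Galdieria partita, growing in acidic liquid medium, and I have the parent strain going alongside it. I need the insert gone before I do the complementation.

The usual first choice is ganciclovir, and here it is the right one. It falls short in Cyanidiococcus, where marker-bearing cells keep dividing and 10 µg/mL 5-fluoro-2′-deoxyuridine is used instead. Your host, however, is Galdieria partita, in which HSVtk does confer ganciclovir sensitivity. Withdraw the selective antibiotic and apply your standard Galdieria ganciclovir treatment, with the parent and untreated cultures as controls. Clone whatever grows back, verify cassette loss by flanking and internal PCR and by restored antibiotic sensitivity, and then start the complementation.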